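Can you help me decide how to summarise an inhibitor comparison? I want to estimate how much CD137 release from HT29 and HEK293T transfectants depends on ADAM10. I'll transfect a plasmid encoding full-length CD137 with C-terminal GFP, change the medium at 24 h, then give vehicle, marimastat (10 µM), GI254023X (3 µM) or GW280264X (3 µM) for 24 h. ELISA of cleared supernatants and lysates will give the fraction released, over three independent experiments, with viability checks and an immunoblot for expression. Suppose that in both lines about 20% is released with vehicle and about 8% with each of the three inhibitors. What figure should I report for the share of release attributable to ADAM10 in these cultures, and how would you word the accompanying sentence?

These inhibitors separate the proteases by their overlapping selectivity. Marimastat blocks metalloproteinases broadly, GW280264X blocks ADAM10 and ADAM17, and GI254023X strongly prefers ADAM10 over ADAM17. Since GI254023X achieves as much as either broader inhibitor, ADAM10 can account for essentially all the inhibitable release. Its share of total release is (20 − 8)/20, or about 60%.

One might wonder whether tagging and overexpression create an artificial route of release. The GFP is on the cytoplasmic tail, across the membrane from the cleavage region, and every treatment group carries the same construct. Expression level could matter if you were assigning this percentage to native CD137 on T cells, but your question concerns these transfectants, which you are measuring directly. It doesn't change your figure.

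Report about 60%, calculating the reduction against the matched vehicle in each experiment and giving the mean and standard deviation for each line. With viability and expression comparable across treatments, I would write:

“In HT29 and HEK293T cells expressing CD137-GFP, GI254023X reduced the fraction of CD137 released over 24 h from approximately 20% to 8%, with no greater reduction by GW280264X or marimastat, indicating that ADAM10 accounts for about 60% of release in these cultures.”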